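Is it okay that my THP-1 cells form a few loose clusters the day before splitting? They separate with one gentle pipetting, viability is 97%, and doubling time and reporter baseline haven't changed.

Yes, that's fine. THP-1 cells often form a few loose clusters as density rises, and easy dispersal with 97% viability and unchanged growth and reporter baseline describes a healthy culture.

Split as usual, keeping them below about a million cells per mL, and pipette gently before counting so that your wells are seeded evenly.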